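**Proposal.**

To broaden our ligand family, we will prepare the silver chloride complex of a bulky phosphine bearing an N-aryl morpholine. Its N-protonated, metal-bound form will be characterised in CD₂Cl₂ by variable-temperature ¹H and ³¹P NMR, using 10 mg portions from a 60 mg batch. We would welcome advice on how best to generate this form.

**Review.** The target puts a proton on a weak base while a second base is masked only by a labile metal. Such masking can fail if the metal is able to precipitate, because each dissociation then becomes hard to reverse and the uncovered site competes for acid.

The aryl morpholine is the weak base here, and AgCl is all that masks phosphorus. With a related dimethylaminophenyl ligand, triflic acid yields phosphonium salt and AgCl even when cold. The evidence covers that ligand alone, but I suspect that triflic acid or HBF₄ would waste these portions in the same way.

I recommend starting with HCl, for the sake of its anion. In the related complex, chloride seems to keep silver on phosphorus by forming a soluble ammonium/P–AgCl₂⁻ zwitterion. Add 0.25 µL of 4 M HCl in dioxane per µmol in a dry ice bath, and observe first at −70 °C. Warm gradually if the phosphorus signal is unresolved. The known complex shows Ag–P coupling at −60 to −50 °C and decays above that, so this one's limits must be established. Accept the product if an HSQC confirms N–H and the ³¹P doublet remains under proton decoupling.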